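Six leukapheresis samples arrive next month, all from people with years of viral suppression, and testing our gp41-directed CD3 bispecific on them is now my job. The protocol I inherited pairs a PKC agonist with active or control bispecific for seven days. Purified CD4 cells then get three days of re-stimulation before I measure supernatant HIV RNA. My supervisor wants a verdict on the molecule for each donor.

The RNA I measure will come from cells that survive the first week and can still respond. In some donors the agonist alone may shrink that response, so active and control could look alike despite a working bispecific. The evidence is slim, and one donor cannot tell me about another.

All six therefore need vehicle and agonist-only replicates too. I will compute agonist-only over vehicle and flag falls beyond replicate noise, setting my threshold before viewing active wells. Everyone stays in the report, but a flagged donor showing no bispecific effect gets the verdict "inconclusive".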